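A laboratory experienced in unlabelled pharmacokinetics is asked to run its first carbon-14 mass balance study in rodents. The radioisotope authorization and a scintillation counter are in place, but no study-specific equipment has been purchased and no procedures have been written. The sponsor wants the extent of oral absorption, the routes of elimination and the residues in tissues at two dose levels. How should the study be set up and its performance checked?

Base the study on OECD TG 417, with four rats per dose, per sex if both are needed. Use a nontoxic low dose and a high dose near the upper toxicology level, each carrying about 2 to 4 MBq/kg. The label should be metabolically stable and preferably at least 97% radiochemically pure.

Fecal label may be unabsorbed or excreted in bile, so add bile duct cannulated groups and sum bile, urine, expired air and body residues excluding gut contents. An intravenous comparison is the alternative if surgery is impractical.

Buy glass metabolism cages with chilled collectors, traps for volatiles and carbon dioxide, a homogenizer, solubilizer and compatible cocktail. An oxidizer handles feces and blood best, but solubilization or outsourced combustion is cheaper for one study.

Collect urine at 6, 12 and 24 hours, then daily, with daily feces and cage rinses, for up to seven days. Finish with blood, major organs, fat, muscle, gut, carcass and a thorough cage wash.

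Write procedures for dosing, collection, counting and contamination control, then test them. Assay the formulation, weigh syringes before and after, verify quench correction and aim for 95 to 105% recovery from each spiked matrix. Then pilot two rats, one per dose, for the full duration, requiring at least 90% total recovery and dropping air traps if they collect under 1%. Trap again if you add mice or another route, because the exhaled share can differ and missing it understates absorption. Keep every sample until the balance closes.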